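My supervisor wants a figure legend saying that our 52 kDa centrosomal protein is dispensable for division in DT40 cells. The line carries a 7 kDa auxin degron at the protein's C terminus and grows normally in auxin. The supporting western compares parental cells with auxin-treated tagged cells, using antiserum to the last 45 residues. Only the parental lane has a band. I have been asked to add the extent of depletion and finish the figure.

Normal growth might just mean that the protein is still there. The degron occupies the very end our antiserum targets, which can erase binding despite leaving every native residue intact. I first need to see the 59 kDa fusion in tagged cells without auxin. I will blot untreated and treated cells beside parentals, using both the antiserum and an antibody to a distant region. With whichever detects that fusion, I will take linear, loading-normalised signals and compute 1 − (auxin / no auxin). Until that band demonstrably falls, I cannot write "depleted" or "dispensable".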